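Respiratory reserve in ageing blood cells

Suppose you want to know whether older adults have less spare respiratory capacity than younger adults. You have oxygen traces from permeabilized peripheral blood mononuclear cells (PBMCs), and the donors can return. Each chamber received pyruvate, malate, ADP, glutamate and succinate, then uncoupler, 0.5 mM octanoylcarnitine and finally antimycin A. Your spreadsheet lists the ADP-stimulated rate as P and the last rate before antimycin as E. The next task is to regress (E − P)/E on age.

In permeabilized human PBMCs, adding 0.5 mM octanoylcarnitine during uncoupled respiration can lower oxygen flux. The last rate may therefore understate electron transfer capacity, E. Because the reserve is often only around a tenth of E, with wide scatter, even modest inhibition can erase it or make it negative.

Before fitting the regression, return to the traces. Take E from the uncoupled plateau preceding octanoylcarnitine and P from the coupled plateau after succinate. Subtract antimycin-resistant consumption from both and recalculate (E − P)/E. If E remains clearly below P, examine drift and uncoupler dosing.

Do not apply a blanket correction, since the evidence is limited to example traces and establishes no effect size. To check your own cells, calculate 1 − (flux after/flux before) from antimycin-corrected readings close to the injection, and compare with a vehicle injection.

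At future visits, leave octanoylcarnitine out of the reserve measurement. If fatty acid oxidation also matters, give a parallel, coupled chamber ADP and 0.1 mM malate, then octanoylcarnitine and cytochrome c, and report the rise above the low-malate rate.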